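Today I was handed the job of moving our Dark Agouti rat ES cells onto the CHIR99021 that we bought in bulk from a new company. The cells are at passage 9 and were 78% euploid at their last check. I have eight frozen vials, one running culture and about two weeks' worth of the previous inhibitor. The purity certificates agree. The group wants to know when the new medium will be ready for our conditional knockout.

Most people would feed a plate at the same molarity and approve it if it grew well. That would tell me too little, since a change of CHIR99021 source can leave twice as many cells aneuploid, or more, after three passages without visibly affecting growth. Low passage will not protect them. I don't know whether this product does that, so I need chromosome counts.

I'll keep the running culture on the previous inhibitor and reorder some today. One vial gets divided between the two products for three 48-hour passages, and a second thaw will be my replicate. I'll request 55 blinded G-banded metaphases per culture, as twenty could easily miss a serious drop.

For euploid fractions p and metaphase counts n, I'll compute p_old − p_new ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new]. We should agree beforehand on our injection threshold and tolerable drop. The new culture must reach the first, and the whole interval must lie below the second. If it straddles that limit, I'll score more. If the product fails, we continue with unexposed cells and the previous company. The switch date waits on the slides.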